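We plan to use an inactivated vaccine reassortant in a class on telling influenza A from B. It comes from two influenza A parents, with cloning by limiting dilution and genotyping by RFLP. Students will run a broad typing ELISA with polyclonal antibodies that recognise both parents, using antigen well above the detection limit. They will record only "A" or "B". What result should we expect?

Expect to be asked about purity, because a culture isolated by dilution and checked at a few markers may hold more than its label says. Such reassortants can retain both parents' versions of a segment, probably from several founding particles, and often carry substitutions. That matters when someone credits a trait to one segment, since the trait might belong to an undetected variant.

To mislead your class, however, the hidden variant would have to give a different answer. Both parents are type A, so every combination of their segments, in any proportion, is type A too. A few substitutions won't turn that into B or erase broad polyclonal recognition.

Your stock may be mixed, and it should read "A" regardless. Use it as supplied, with the assay's normal positive and negative controls.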